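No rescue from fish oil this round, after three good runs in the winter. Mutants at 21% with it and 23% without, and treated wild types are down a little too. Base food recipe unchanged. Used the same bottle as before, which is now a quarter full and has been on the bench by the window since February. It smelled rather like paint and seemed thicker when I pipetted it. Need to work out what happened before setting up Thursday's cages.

The oil has almost certainly gone rancid. The paint smell and thickening fit months of light, warmth and air, and oxidation products would explain both the lost rescue and the dip in wild types.

I'll order a fresh bottle today, ideally the same product, and freeze single-use aliquots in full, dark tubes, under nitrogen if available. If it can't arrive by Thursday, fresh pharmacy capsules matched for EPA and DHA will do. I'll mix the oil into food cooled below 50°C, store that cold and dark, and replace it every two days.

Thursday's cages will compare fresh oil, old oil and no oil in both genotypes. If only fresh oil rescues, that settles it. If neither does, I'll check the dose calculation and the mutant stock next.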